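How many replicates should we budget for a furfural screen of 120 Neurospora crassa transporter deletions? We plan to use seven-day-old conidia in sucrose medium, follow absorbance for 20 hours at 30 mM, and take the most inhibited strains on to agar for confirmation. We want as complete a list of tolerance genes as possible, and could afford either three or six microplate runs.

Before choosing a number, notice that your second test sees only what the first one passes. Such an arrangement removes false positives but cannot recover false negatives. Repetition helps when a difference is buried in noise, and does nothing when the assay doesn't express that difference.

Six runs could thus give you a very precise wild-type value for a transporter that belongs on your list. A Neurospora deletion can be distinctly furfural-sensitive on agar and unremarkable in liquid. Why is unknown, and there are too few examples to estimate how many you would miss.

Budget three independent replicates, and put the remaining effort into agar for all 120 strains. Use 0, 30 and 60 mM in each format, checking those doses on wild type first, and include wild type in every batch. Allow several days for colonies, since the strong dose can delay growth by about 40 hours.

Keep lag, endpoint inhibition and extension rate in separate columns, and add germination counts at four and six hours for hits. Take cutoffs from wild-type variation, and remove a strain only when neither format shows reproducible sensitivity.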